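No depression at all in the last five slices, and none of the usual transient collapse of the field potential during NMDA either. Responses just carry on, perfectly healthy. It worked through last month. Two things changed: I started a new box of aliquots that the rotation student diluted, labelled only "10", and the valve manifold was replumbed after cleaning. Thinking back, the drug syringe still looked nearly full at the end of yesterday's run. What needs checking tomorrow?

The NMDA probably isn't reaching the slice. A nearly full syringe and no acute collapse point to the replumbed manifold, with the aliquots as second suspect.

1. Before slicing, put dye in the drug syringe and switch exactly as you would in an experiment. Confirm that it reaches the chamber and the level falls as expected, about 6 mL in three minutes at 2 mL/min.
2. If it doesn't, look for swapped ports or valve leads, a closed stopcock, pinched tubing, an airlock or an unvented syringe. Prime the line, match its flow to the ACSF line, retime arrival and rinse out the dye.
3. Ask the student what "10" means and check their calculation. For 20 µM, a 10 mM stock needs 100 µL per 50 mL, whereas a 10 µM or 10× stock diluted that way would do essentially nothing.
4. Run the first slice with an old aliquot or freshly made stock. The field should collapse within a few minutes of arrival. Test the new box on another slice only once that works.
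5. If there is still no collapse, feed fresh NMDA through the main ACSF line. Success implicates the manifold, while failure calls for fresh ACSF, checking magnesium and antagonist contamination.

Log those five slices as failed drug applications, and mark the syringe level before each run from now on.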